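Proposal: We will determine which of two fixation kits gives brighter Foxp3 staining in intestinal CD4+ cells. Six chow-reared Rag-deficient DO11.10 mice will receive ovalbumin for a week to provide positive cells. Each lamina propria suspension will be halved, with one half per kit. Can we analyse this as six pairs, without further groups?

Review: I paused at the use of an inducer where the environment may already supply one, since that can disguise its contribution. Iron-limited Pseudomonas, for instance, makes enough of its own iron-scavenging pigment to conceal induction by an added dose.

Even without ovalbumin, these mice can outstrip wild type in gut Foxp3+ percentage, despite a negative thymus and nearly negative spleen. Those cells depend partly on diet and mimic thymic regulatory cells in Helios, Neuropilin-1 and demethylation. Laboratories disagree, so an induction study should check every tissue and diet.

Your question, however, attributes nothing to ovalbumin. Both halves contain the same mixture of cells, whatever induced them, so their origin cannot create a difference between kits. Keep the six mice, add no groups, and analyse the within-mouse differences.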